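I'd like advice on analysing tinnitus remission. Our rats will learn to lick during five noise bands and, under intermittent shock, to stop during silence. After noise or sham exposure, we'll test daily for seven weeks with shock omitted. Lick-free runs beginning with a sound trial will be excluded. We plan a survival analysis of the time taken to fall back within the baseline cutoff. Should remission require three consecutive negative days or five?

Most reviewers would worry that an idle rat could pass for a recovered one, but your exclusion of lick-free runs deals with that. The larger difficulty is that you are timing a return to baseline after removing one of the conditions that created the baseline.

A learned inhibition lasts only while experience supports it. When the unpleasant outcome no longer arrives, responding rebounds, and the old level stops being the normal one. A rat whose tinnitus disappears in week three will by then have had many sessions of licking safely in silence, and is likely to stay above its cutoff. Shams will cross theirs as well. With either window, you would miss remissions and overstate how long tinnitus lasts.

Keep the same shock schedule and current after exposure, in both groups. Give the lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA, for no more than half of silent licks and never within the first two seconds. Cap it at two per preceding band and ten per session. Controls then stay suppressed, while tinnitus-like licking can continue for weeks.

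Either window is then defensible if chosen beforehand, but allow for relapse in your model. Report the event as behavioral remission, since some recovery under shock could be relearning. Reserve "lasting" for rats with at least one band consistently above cutoff through weeks five to seven, while identically shocked shams remain within theirs.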